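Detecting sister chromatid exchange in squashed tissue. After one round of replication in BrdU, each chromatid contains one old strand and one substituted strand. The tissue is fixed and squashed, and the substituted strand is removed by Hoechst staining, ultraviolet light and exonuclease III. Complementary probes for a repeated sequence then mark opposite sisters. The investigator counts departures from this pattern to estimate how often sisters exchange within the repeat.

The critical choice is the acid content of the fixative. Ordinary DNA FISH tolerates 45% acetic acid/2.2% formaldehyde because its target will be heat-denatured anyway. Here, DNA must become single-stranded only through loss of the BrdU strand. Just 4–5 minutes in that mixture can damage DNA enough for probes to bind without any BrdU. The likely cause is breakage that admits exonuclease III to either strand, and the misplaced signal could imitate an exchange or cover one up.

After swelling the tissue, fix it for **4–5 minutes in 13% acetic acid/4% formaldehyde**, then squash as usual. One milliliter contains 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water.

Always carry unlabeled tissue through every step, and score only when it gives essentially no signal. Otherwise, suspect the fixative first and test weaker acid that still gives legible spreads. The formula derives from experience with fly testis rDNA. It has not been shown to be optimal, and other tissues need their own validation.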